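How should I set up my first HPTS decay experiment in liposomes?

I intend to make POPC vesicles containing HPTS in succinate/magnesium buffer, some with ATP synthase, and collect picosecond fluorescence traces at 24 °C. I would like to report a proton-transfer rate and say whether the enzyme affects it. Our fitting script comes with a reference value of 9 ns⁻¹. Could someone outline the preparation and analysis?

Protonated HPTS decays more slowly inside these vesicles than it does in water, even with no enzyme present. Your script's reference can overstate the apparent rate nearly twofold, so you need to measure your own. The crucial preparation step is getting rid of outside dye, whose fast signal covers up the difference.

1. Rehydrate 5 mg POPC in your buffer with 2 mM HPTS and extrude through 100 nm pores.
2. Reconstitute the enzyme into one portion and keep an identically loaded portion free of protein.
3. Run each through a Sephadex G-25 NAP-10 column. Doing this last also removes dye that escapes during reconstitution.
4. Excite at 400 nm and detect at 470 nm.
5. Fit the beginning of each decay, taking the instrument response into account. Try 5 ns⁻¹ as a starting value and leave it adjustable.
6. Compare the enzyme sample with the protein-free one. That is a workable baseline, though inactive synthase can already shift the decay a little.

If you want to check your setup, measure dilute HPTS in water with the same fitting method. It should give about 9 ns⁻¹, and a much lower answer means the response function or fit needs fixing first. You can also measure lipid-free loading solution at lumenal pH in a thin cell. If it is as slow as the vesicles, the solution alone can account for the effect. Slowing confined to vesicles implicates encapsulation without demonstrating binding. The cause isn't settled, and you don't need to settle it to proceed.

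Expect activation of the synthase to leave the trapped dye's decay essentially unchanged. For events at the membrane surface, use 1 mol% of tethered C12-HPTS, whose transfer speeds up severalfold on activation. For your present experiment, replace the script's reference with the rate from your filtered, protein-free vesicles.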